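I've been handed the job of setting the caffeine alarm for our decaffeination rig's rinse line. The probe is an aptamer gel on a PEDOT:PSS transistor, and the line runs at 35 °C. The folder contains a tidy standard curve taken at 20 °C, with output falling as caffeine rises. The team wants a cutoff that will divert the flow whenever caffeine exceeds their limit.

My first thought is to trigger below the output that matches the limit. But do I know that caffeine lowers the output in the line? Caffeine is uncharged, so that fall presumably reflects DNA compacting as it binds. Fifteen degrees warmer, the free aptamer could already have its binding shape, or could extend on binding. Either way my alarm would never fire, even after rezeroing. I only know of reversal for cortisol aptamers, so I need to measure this one.

I'll titrate this probe in rinse water at 20, 25, 30, 35 and 37 °C, covering any wider swings in the line too. Each run needs a steady baseline and rising doses of about 15 minutes each, in triplicate, alongside a nonbinding strand.

Then I'll fit the signed changes at 35 °C to S = Smax·c/(K + c). For the concentration limit L, my cutoff is Smax·L/(K + L), provided that is well short of saturation. A positive Smax means triggering above it, and a negative one means triggering below.

If the response disappears near 35 °C, I need another aptamer or a cooled side stream with its own calibration.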